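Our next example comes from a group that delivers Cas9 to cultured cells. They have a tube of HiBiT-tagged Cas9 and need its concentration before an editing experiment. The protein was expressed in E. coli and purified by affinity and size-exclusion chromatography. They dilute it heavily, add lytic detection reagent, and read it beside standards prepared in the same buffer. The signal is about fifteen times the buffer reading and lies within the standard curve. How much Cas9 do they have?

Ask first what else is in the well. If this Cas9 came in MMLV/VSV-G virus-like particles, we would need matched untagged particles, because those particles can generate light that a buffer blank misses. But this is purified soluble protein. There are no particles to contribute anything, and the buffer really does represent the sample without its tagged component.

So the ordinary calculation is right. Subtract the buffer reading from the sample and standards, read the concentration off the linear part of the curve, and multiply by the dilution factor.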